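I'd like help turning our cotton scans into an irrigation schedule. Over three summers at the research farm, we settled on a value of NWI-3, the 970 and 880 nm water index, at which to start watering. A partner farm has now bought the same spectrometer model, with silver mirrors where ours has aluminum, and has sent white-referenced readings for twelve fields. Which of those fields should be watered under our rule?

Your threshold belongs to your instrument's scale. Other mirrors can shift NWI-3 even after white referencing, and reading R970/R880 just 2% high adds about 0.01, prompting early watering.

Take your unit to the partner farm and scan freshly watered through dry cotton with both at once, using identical height, field of view, panel and smoothing. Subtract their index from yours. Add the average difference to their readings, or fit a Deming regression if it varies with wetness. Confirm the conversion on another day, then apply your threshold, treating fields within the combined uncertainty as borderline.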